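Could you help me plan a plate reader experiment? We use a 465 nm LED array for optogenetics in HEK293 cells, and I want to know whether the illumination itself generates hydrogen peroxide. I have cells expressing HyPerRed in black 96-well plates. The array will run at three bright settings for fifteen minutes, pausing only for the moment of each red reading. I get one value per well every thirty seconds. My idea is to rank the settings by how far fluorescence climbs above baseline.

Be prepared for the readings to fall, with your brightest setting at the bottom. Blue light bleaches HyPerRed cumulatively, whereas oxidation can brighten it only about twofold. Your ranking could therefore come out backward. You need a reference that fades in the same way but ignores peroxide.

1. Prepare wells expressing the insensitive C199S variant for every LED setting. Match the medium, cell density, reader settings and timing. This matters most, because each intensity has its own bleaching rate, and a curve fitted to the active sensor would remove real signal.

2. Read all wells before switching on the array. Include cells without a probe at each setting, and subtract their background from all readings.

3. Run the exposure and normalize each well as f(t) = F(t)/F(before). The likely sensor trace is a short plateau near 1 followed by a decline.

4. Calculate R(t) = f_sensor(t)/mean[f_C199S(t)], using controls from the same setting and time. If a sensor well kept 65% of its signal while its controls kept 50%, R would be 1.3, indicating oxidation despite the loss.

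5. Plot mean R with its uncertainty next to the uncorrected curves for both probes. Rank the settings by R, which should climb further wherever more peroxide forms.

6. Compare sensor and control statistically on their f values, treating wells as the observations. Use a Mann–Whitney test if the values are skewed.

7. Add peroxide to spare wells under minimal illumination, and confirm that only the active sensor responds.

The plateau may last a couple of minutes, but the evidence for that shape is thin and comes from yeast, so measure it and the fading rate on a pilot plate. Dim light or a large peroxide response may give a raw rise. The correction assumes that the two probes bleach equally, and it yields relative changes rather than concentrations.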